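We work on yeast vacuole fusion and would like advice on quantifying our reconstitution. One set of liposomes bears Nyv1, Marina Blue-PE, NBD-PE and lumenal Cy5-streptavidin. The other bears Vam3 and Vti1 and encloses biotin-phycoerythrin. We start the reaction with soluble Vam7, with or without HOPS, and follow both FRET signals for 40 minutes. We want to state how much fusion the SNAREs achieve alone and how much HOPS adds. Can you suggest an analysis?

Before comparing those amplitudes, repeat both reactions with the labels exchanged. Vacuolar SNARE lipid mixing can depend on which partner is labeled, so your apparent HOPS effect could change too. For content mixing, the evidence is limited to one probe pair with neuronal SNAREs, and you will have to check your own system.

First, make each liposome type in two versions. One gets Cy5-streptavidin and 1.5 mol% each of Marina Blue-PE and NBD-PE, while the other gets biotin-phycoerythrin. Reasonable starting conditions are 4 µM of either content probe during loading, 1:600 protein:lipid and 0.25 mM lipid from each population.

Second, establish that the versions are comparable in diameter, lipid concentration and SNARE incorporation. Compare probe spectra in intact and detergent-treated samples as well. Otherwise you cannot attribute a difference to labeling.

Third, and most importantly, assay both reciprocal pairings in the same session, with and without HOPS, and repeat from fresh reconstitutions. Use 5 µM unlabeled streptavidin outside, except when measuring the detergent reference for contents. That blocks signal from leakage but does not test labeling dependence. Include a reliably efficient reaction for reference if you have one.

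Fourth, calibrate both membrane types over a range of dye densities. Calculate E = 1 − F/F₀ from dilution-corrected donor fluorescence before (F) and after (F₀) detergent. A single round between equal-sized liposomes starting at density x yields [E(x) − E(x/2)]/E(x) after baseline subtraction and normalization, roughly 15–20% at 1.5 mol%. Also titrate the content probes in both directions, since excess phycoerythrin and excess Cy5-streptavidin do not give equivalent signals.

Finally, present each pairing on its own. Where they agree and contents mix, calibrated fusion estimates are reasonable. Where the difference exceeds that between reconstitutions, withhold the estimate and do not average. If this happens only without HOPS, you still lack a trustworthy baseline for calculating how much fusion HOPS adds.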